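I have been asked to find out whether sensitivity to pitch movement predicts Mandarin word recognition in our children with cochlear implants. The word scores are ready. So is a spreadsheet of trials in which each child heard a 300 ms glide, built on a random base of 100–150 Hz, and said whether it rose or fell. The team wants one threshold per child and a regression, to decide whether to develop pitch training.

A quick regression could mistake a response habit for poor sensitivity. Children partly answer "rose" to anything high, including steep falls, despite the random base. I'll first split accuracy by direction, looking for opposite trends against base frequency and falls worsening with rate.

Ideally, I'll retest with a reference followed by its copy and reversal, shuffled and spanning identical frequencies, asking which differed. Either way, I'll fit each direction with generous lapses and take the rate where the z-transformed accuracies sum to 0.77, expecting roughly 2.5 octaves/s. Stricter criteria would feed unreliable thresholds into the regression.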